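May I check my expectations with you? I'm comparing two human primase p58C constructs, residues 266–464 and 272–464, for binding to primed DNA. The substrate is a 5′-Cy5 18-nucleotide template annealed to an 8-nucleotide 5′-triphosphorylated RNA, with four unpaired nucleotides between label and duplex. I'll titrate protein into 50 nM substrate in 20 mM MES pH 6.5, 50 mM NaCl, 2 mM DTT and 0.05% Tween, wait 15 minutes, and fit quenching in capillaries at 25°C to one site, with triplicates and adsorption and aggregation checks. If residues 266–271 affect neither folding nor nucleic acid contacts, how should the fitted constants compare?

Cy5 fluorescence responds to its surroundings, so protein binding nearby can quench it in proportion to the fraction of substrate occupied. p58C recognizes the primer's 5′-triphosphate and the adjoining template, and on a substrate this short it can plausibly influence the label. The fitted constant comes from how that signal saturates, regardless of the depth of quenching.

Could the protein be binding Cy5 itself? To distort the comparison, dye binding would have to rival the specific grip on the triphosphate and template, and differ between your constructs. Such sticking is usually much weaker, Tween suppresses it, and both proteins present the same folded surface to the same dye. Six terminal residues are unlikely to create a dye site, so I'd take the quenching as substrate binding.

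Fifteen minutes should be ample for equilibration, and unchanged folding and contacts mean essentially unchanged binding energy. The two fitted dissociation constants should agree within experimental error, with a ratio near one and scatter of up to roughly twofold.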